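On a quick reading, I'd have said that yeast's ADH2 promoter is strong whenever cells live on ethanol. Yet it is weak when minimal-medium cultures reach ethanol by exhausting their glucose, possibly because protein synthesis is limited by then. More generally, knowing a cell's present surroundings doesn't tell me what it can do. I also need to know how it got there.

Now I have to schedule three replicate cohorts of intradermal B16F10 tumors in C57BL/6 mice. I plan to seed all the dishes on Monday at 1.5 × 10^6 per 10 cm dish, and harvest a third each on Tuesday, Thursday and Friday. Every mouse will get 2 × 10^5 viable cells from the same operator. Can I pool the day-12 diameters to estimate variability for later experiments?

The cohorts meet the same test by different routes. The mouse corresponds to the ethanol, and time in the dish to the yeast's earlier growth, though I assume no shared mechanism. Tuesday's dishes may already be near 80% confluence, so the later ones will be overgrown. Such cells form smaller tumors or none, probably because they have differentiated. Pooling would lower my mean and pass off a scheduling effect as natural scatter.

The yeast researcher can pick a promoter to suit the process, but I have to change the process. I'll measure growth rate and seed separately for each cohort, staying below 80% confluence at every passage. I'll also inspect every pellet. Gray to white is good, while black signals crowded, dendritic cells and calls for a fresh thaw, even at 95% viability. Only cohorts prepared that way will go into my estimate.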